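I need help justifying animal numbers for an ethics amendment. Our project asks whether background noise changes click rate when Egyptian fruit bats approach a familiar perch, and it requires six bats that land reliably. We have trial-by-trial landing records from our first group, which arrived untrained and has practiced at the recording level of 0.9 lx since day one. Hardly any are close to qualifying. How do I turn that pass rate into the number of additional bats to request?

Change the training light before requesting animals. Dividing six by your present pass rate would give a huge number that probably reflects the schedule more than the bats. Egyptian fruit bats may fail to learn a perch's location in near darkness even though they can use a known perch there, apparently because they acquire the layout visually. Additional bats would face the same obstacle.

Get a useful estimate from the group you have:

1. Bring the room to roughly 28 lx. Anchor the perch in its permanent position, mark it exactly, and spread unreachable food elsewhere so odor is no guide.
2. Let the bats roam until they feed at the perch.
3. Continue in the light with changing release positions and three minutes of rest after landings, until each bat manages 80% success on two consecutive days.
4. Return to 0.9 lx with everything in place, and retrain each at its own pace to that same threshold. If progress stops, you could add lit practice or dim in stages, although neither fix has been tested.
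5. Count a bat as qualified, and begin noise sessions, only after it passes in dim light.

Include landings that take several attempts, while noting direct ones separately. Circling increases in dim light, so demanding first-pass landings would inflate your request too. Check the perch marks daily, since even a small displacement can sharply lower success.

Now calculate p, the number passing both stages divided by the number starting. The total to plan for is 6/p, rounded up, and the request is that total minus the bats already enrolled. With a small group, p is very uncertain, so repeat the calculation across its exact binomial confidence interval.

Tell the committee that support for lit training is limited and that you are checking it in your own colony. It suits your question about familiar approaches, but would be inappropriate for one about learning without vision.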